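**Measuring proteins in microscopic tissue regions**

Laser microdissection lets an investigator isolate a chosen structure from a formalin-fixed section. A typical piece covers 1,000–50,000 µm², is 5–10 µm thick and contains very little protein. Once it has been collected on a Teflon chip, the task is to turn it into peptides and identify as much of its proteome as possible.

Conventional low-input practice adds dodecyl maltoside (DDM) to reduce adsorption, but this assumes a surface that captures much protein. A droplet hanging beneath Teflon probably loses little that way. Identifications are generally greatest without DDM and decline with increasing concentration, so a titration that omits zero can miss the best condition.

The starting medium is therefore 13 µL of aqueous 25 mM triethylammonium bicarbonate. The chip is inverted over a prechilled 96-well plate, heated on a lidless 90 °C block for 40 minutes and cooled for five. Each droplet receives 2.5 µL of trypsin/Lys-C (5–10 ng/µL) and hangs at 37 °C for one hour. After addition of 1 µL of 10% formic acid, peptides are centrifuged into conditioned C18 tips (800 × g, one minute). Searches exclude fixed cysteine alkylation.

The evidence is limited and mixed, and does not extend to tubes, ordinary plates or nanolitre single-cell work. Readers should run their own titration from zero, with blanks, at least five matched regions per level and a separate search for each level.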